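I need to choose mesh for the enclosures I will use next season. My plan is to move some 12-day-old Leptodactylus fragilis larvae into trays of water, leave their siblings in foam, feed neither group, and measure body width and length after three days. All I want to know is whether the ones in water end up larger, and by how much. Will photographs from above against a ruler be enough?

My claim here stops at size, and that decides what I need. Larvae like these develop brown-filled guts within two days in apparently clean water, probably from swallowing something. If I were crediting their growth to yolk, I would have to inspect both groups' guts and allow for incidental feeding. But a larva of a given width fits through the same mesh whether yolk, food or water made it that wide. Body measurements answer my question under any of those explanations. I will photograph from above as planned and choose the mesh from the widths.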